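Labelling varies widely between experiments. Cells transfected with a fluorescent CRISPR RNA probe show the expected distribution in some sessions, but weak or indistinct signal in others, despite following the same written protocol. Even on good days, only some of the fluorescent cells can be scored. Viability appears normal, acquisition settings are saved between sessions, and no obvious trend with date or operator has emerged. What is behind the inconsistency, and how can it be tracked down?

My best bet is variable delivery, which changes the ratio of fluorescent Cas protein to guide. Protein without a guide, or in excess of its target, gives diffuse background that buries the real signal. That would explain why only some fluorescent cells are scorable, and small differences in confluence, passage or complex formation could shift the whole population between sessions.

Start with your existing images. Plot contrast against total fluorescence per cell for good and bad days. If scorable cells occupy the same dim to moderate range and bad days simply have fewer cells in it, expression is the problem. Assuming plasmid delivery, try the usual amount of protein plasmid, a third and a tenth, keeping guide constant and total DNA topped up with empty vector. Seed counted cells, transfect at about 70% confluence, and fix the complexing time and imaging interval.

If contrast is poor even at matched brightness, suspect the guide. Compare a fresh, verified preparation with the current one, and use single-use aliquots, especially for synthetic RNA. If you use dCas9, bright nucleoli suggest too little guide, since unloaded protein collects there. A single U6 cassette may not keep up with CMV-driven dCas9, so try three to six complete cassettes on one plasmid. One is enough in some setups, so compare them in your cells.

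Next comes the target itself, since its abundance and location can change with density, serum and stress while viability looks normal. FISH on a sister dish will show this, and the fix is to standardise feeding and time out of the incubator. Finally, saved settings don't guarantee constant laser output or clean optics, so image a stable reference slide each session.

You can separate these in one experiment by running the titration with old and fresh guide, a non-targeting control and a FISH dish, then repeating it on three days. A dim reference slide points to the microscope, altered FISH to the biology, and rescue by fresh guide or less protein to the probe.

If it remains erratic, make a stable line with inducible protein or one sorted for low expression, or deliver preassembled protein and guide complexes. Either way, set a brightness window for scoring in advance so that cell selection is consistent.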